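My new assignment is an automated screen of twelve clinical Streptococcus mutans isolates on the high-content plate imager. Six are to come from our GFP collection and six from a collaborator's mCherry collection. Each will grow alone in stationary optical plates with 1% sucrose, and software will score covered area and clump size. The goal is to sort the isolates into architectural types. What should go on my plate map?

The map needs the twelve unlabeled parents. Automation doesn't change the biology: in static sucrose biofilms, a clinical isolate can produce a lawn when carrying a GFP construct and clumps when carrying an mCherry construct. The software could hand me two tidy types that partly reflect how the collections were labeled. More wells of the same stocks would only make that mistake look more precise.

Could I subtract a color effect afterward? I have no number to subtract. The effect is known only qualitatively, and some isolates aggregate with either label. Nor can I assume that the protein is at fault, when the backbone, resistance marker, selection or a mutation might be.

I'll therefore run qualifying plates first. Every labeled stock goes beside its own parent in biofilm medium without antibiotic, from three independent cultures. If the screen will use selection, each labeled stock also gets wells containing it. I'll use the fluorescence channels to confirm that the cells are still labeled, since shedding the plasmid could hide a change.

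For the comparison itself, parents and derivatives must be seen in the same way. I'll program at least five sites per well in brightfield, or use a shared stain if segmentation needs one, and apply identical analysis settings. Stocks that fall within replicate variation of their parents stay in. That applies to our green collection as strictly as to the red one.

Any stock that consistently differs gets rebuilt with the other reporter and goes through the same plates again. That may not cure it, in which case I'll move to a new transformant, vector or marker and retest. These plates will reveal altered architecture without identifying its source, which is enough for choosing stocks. As no wells contain mixtures, one passing color per isolate will do.

I'll request the collaborator's parent stocks today and admit only matching derivatives to the screen.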